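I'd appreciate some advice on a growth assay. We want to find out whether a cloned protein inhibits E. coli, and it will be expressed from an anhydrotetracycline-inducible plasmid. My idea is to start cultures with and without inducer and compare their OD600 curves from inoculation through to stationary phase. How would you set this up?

Hold back the inducer until OD600 0.5. In CFT073 growing in LB, 0.2 µg/mL anhydrotetracycline from inoculation slows cells carrying empty pASK-IBA3plus or pASK-IBA5plus, while leaving plasmid-free cells without significant impairment. Your comparison could therefore blame an innocent protein. Given at 0.5, that dose does not detectably slow those controls, and strong inhibitors still stop growth.

For other systems, treat this timing as your starting point and check that induced and uninduced empty-vector curves match. Then judge your construct against the empty vector induced at equal density.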